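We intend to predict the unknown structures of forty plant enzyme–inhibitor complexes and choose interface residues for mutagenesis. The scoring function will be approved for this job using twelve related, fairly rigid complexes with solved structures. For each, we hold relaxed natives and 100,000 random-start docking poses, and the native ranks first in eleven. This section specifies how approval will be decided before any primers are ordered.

Approval will wait for a stronger search, since unvisited false funnels could outscore these natives and the same scoring faults could misdirect mutagenesis. Reworking existing clusters or comparing half-runs cannot exclude them.

For each solved complex, we will run four independent, three-temperature, low-resolution replica-exchange simulations. All poses below the hottest level with interchain scores at most +10 will receive the same refinement as the natives.

Only targets showing repeated unbinding and rebinding, concordant simulations and a clearly deepest native will support provisional approval. Clearly deeper alternatives count as failures, and the remainder as unresolved.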